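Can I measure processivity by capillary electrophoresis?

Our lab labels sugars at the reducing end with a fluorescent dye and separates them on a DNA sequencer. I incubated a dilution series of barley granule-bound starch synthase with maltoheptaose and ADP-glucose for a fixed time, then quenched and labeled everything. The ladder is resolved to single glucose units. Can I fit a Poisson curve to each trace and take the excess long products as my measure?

Each peak counts the chains that had reached one degree of polymerization (DP) when you quenched, because each labeled chain carries one dye. A chain extended twice in one encounter gives the same signal as one released and captured again. Your ladder therefore reflects both retention and the enzyme's length preferences.

Those preferences can change abruptly. The barley enzyme looks distributive on short chains, accumulates DP7, and appears processive from around DP8, where it works roughly three times faster. If products react r times faster than the acceptor, about rx/2 of them get extended again at low fractional conversion x, even without retention. Your maltoheptaose traces could thus show about triple the Poisson expectation through rate differences alone.

Keep the sequencer, but change the acceptors and the reference curve.

1. Measure initial rates across all available lengths by coupled ADP detection, using 10 mM acceptor and 1 mM ADP-glucose, and find the jump.
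2. Most importantly, choose an acceptor at or beyond it, such as DP9, and run maltotriose alongside. Use soluble starch synthase I as a distributive control.
3. Mix 5 mM acceptor with 7.5 mM ADP-glucose. Choose dilutions and times spanning a few percent conversion to donor depletion, so that maltotriose products cross the boundary. Reject exhausted reactions, where reversal can reshuffle lengths. Growing peaks below the starting length are a warning.
4. Calculate the distributive ladder from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with molar concentrations c and relative rates k measured at subsaturating acceptor. Keep k flat beyond your longest acceptor, then try other trends. Match traces to simulations by total glucose added.
5. Look for a long tail while the starting peak still exceeds the next one. Distributive growth at similar rates gives a traveling bell.
6. For DP9, plot the share of products with multiple additions against conversion. A positive intercept at zero supports processivity.

Give a verdict for each length. The DP8 boundary comes from one enzyme's product patterns, and these traces cannot show retention directly.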